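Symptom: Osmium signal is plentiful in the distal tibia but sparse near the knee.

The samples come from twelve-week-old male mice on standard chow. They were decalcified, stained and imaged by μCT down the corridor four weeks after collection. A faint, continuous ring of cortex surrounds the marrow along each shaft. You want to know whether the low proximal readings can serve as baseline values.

Explanation: Low proximal readings are misleading when marrow has escaped through a torn cortex, damage that has been associated with years in storage plus air travel. These freshly processed bones have unbroken walls, which rules out that loss. Young mice normally carry much less fat proximally than distally, and sparse staining by itself is no sign of a tear.

Action: Keep every sample. Segment the cavities with a common osmium threshold and calculate each region's fat percentage as 100 × fat volume / marrow volume. Use the results as your baseline.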